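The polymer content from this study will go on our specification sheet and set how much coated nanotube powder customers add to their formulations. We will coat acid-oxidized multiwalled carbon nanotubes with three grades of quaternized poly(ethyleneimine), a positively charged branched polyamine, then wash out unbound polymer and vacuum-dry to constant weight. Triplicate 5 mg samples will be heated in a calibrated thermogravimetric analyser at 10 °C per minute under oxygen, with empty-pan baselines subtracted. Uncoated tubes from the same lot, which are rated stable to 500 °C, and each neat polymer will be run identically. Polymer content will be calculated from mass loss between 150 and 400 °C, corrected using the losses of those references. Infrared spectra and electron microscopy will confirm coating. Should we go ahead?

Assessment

The calculation assumes that polymer and tubes lose mass together exactly as they do apart. Is everything lost between 150 and 400 °C accounted for on that basis? Quaternary ammonium polymers hold water, but vacuum drying and starting at 150 °C should exclude most of it. Acid oxidation leaves carboxyl groups that decompose in this range, but the uncoated reference approximately covers those. Incomplete polymer burnoff is likewise addressed by the neat polymer, provided it chars similarly on the tubes.

Could the tubes themselves burn inside the window? Their 500 °C rating describes uncoated material. Here, defect-rich carbon is in intimate contact with a polymer that decomposes in oxygen, releasing heat and reactive fragments. Any alkali ions carried in with the coating can also catalyse carbon oxidation. Is the heat enough to matter? One milligram of polymer at roughly 20 kJ per gram releases 20 joules, while a 5 mg sample needs only about half a joule to warm by 100 °C. Most heat escapes, but a brief burst could ignite the powder. Neither reference contains both ingredients, so neither would reveal this.

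How wrong could the number be? If the powder were 20% polymer and a tenth of the tubes burned early, eight extra percentage points would be counted, giving about 28%. Customers dosing by polymer content would add nearly 30% too little. The bias could also differ among grades. Triplicates would simply repeat it, and infrared spectra and microscopy establish that a coating exists without weighing it.

I would not go ahead with the oxygen method as the basis for the specification. Early tube combustion is not certain, but it is plausible enough that I would distrust the figure. Run the samples and both references under nitrogen instead, correcting for polymer char, and confirm each grade by elemental nitrogen analysis against the neat polymer and uncoated tubes. Publish the content once those two measurements agree.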